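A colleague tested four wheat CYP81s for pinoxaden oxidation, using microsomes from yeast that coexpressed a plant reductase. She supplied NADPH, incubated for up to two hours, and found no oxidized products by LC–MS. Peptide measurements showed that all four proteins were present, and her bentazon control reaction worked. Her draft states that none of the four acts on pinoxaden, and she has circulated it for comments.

The draft's conclusion should wait for a feeding experiment. Some wheat CYP81s give no detectable pinoxaden product in microsomes, yet form small amounts in living yeast. Clodinafop can behave similarly. Longer exposure might explain this, but that idea is untested.

Neither of her checks excludes such a miss. The peptides establish that protein was made, and the bentazon reaction validates the assay only for bentazon.

She should induce all four strains and an empty-vector strain, incubate each with pinoxaden for 24 hours, and compare the supernatants by LC–MS. The cells provide their own NADPH. She should search for small oxidized-product peaks above the empty-vector background and check their accurate masses and fragments. Such products would demonstrate turnover, although they would not give specific activities.

If a known pinoxaden-oxidizing enzyme is available, it belongs in both formats. Without one, she should describe any remaining blanks as no product detected and state that this control was lacking.

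She should keep her microsomes for any nicosulfuron work, since intact cells can miss that reaction.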